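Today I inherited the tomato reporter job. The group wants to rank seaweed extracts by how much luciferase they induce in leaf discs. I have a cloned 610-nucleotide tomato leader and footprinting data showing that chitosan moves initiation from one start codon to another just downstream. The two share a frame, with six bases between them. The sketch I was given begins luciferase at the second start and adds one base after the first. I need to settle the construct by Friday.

Above all, I must strengthen the first start and lengthen the gap in the same construct. I will put an adenine-rich Kozak context, with a purine at −3, directly before that start and add five histidine codons between the two. Six native bases, 15 spacer bases and the extra base make 22, so the first start is an out-of-frame decoy.

Why isn't the sketch enough? Its frameshift only diverts ribosomes that actually initiate at the decoy. Any that slip past will make luciferase in untreated discs and obscure the weaker extracts. I can't count on context or spacer alone to stop that.

My instinct is to spare the native junction, but elicited bypass can survive a stronger start and the loss of the gene's downstream coding sequence. I will keep all 610 nucleotides of leader, though, and check that I have created no extra start and no decoy-frame stop before luciferase.

This recipe rests on one leader, so I will run frameshift-only, context-only and spacer-only versions alongside it, with and without chitosan.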